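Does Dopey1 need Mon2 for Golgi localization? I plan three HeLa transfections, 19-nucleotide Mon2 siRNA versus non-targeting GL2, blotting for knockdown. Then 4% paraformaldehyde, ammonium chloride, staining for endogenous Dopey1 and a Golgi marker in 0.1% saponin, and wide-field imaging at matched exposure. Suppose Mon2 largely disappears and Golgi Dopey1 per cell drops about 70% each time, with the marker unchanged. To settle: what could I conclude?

A single siRNA can suppress unintended transcripts through its seed sequence, and neither GL2 nor repeated transfection controls for that. To explain this result, however, it would have to strongly suppress Dopey1 itself or another factor needed for its recruitment, while sparing the Golgi marker. Most seed effects are modest, and Mon2 and Dopey proteins are conserved binding partners, so loss of Mon2 is much the likelier cause. A second siRNA or an siRNA-resistant rescue would secure the attribution.

Less Dopey1 at the Golgi could also mean less Dopey1 overall, since proteins sometimes become unstable without their partners. Explaining the whole change would require roughly a 70% fall in total protein. Probing the existing knockdown lysates for Dopey1 would distinguish this from redistribution, although either would be a dependence on Mon2. Cytosolic staining is a poorer guide because dispersed protein is faint.

The reasonable conclusion is that Mon2 is needed for normal Golgi levels of endogenous Dopey1 in HeLa cells, with the unchanged marker arguing against general Golgi disruption. The experiment does not establish direct recruitment, and the remaining 30% could reflect residual Mon2, background staining or another means of attachment.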